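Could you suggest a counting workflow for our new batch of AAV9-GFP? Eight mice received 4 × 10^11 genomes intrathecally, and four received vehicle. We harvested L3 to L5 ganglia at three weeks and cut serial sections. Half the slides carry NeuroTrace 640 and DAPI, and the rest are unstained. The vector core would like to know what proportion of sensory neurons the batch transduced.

Plan on two passes. Some of the strongest expressers may have lost their Nissl staining, so NeuroTrace selection alone could shortchange the batch while overlooking injury.

1. Code the slides, hide GFP and outline stained neurons with visible nuclei. Call this count N.
2. Fix a GFP threshold using the vehicle ganglia. The outlines above it make up P.
3. Most importantly, inspect unsaturated GFP images for unoutlined cells with neuronal size, shape and a nucleus. Those above threshold make up A. List doubtful profiles separately.
4. Give the core both 100 × P/N and 100 × (P + A)/(N + A) for each mouse. The adjustment has not been validated, and the gap may be small.
5. Record clumps of small DAPI nuclei without counting them as neurons, since satellite cells may have replaced a neuron there.
6. Stain neighboring spare slides with H&E and grade them blind, from normal, through increased mononuclear cells, to nodules replacing neurons.

If lesions appear, tell the core and label the result as a percentage of surviving neurons. If the tissue is healthy and A is nearly zero, the first pass suffices.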